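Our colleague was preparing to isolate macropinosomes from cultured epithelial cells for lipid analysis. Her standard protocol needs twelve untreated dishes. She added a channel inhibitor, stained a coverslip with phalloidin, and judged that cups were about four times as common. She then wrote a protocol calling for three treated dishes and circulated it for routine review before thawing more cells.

The protocol should go back to twelve dishes. Her staining measures an intermediate, whereas her isolation collects the finished product. Cup abundance is initiation rate multiplied by lifetime, and vesicle output is initiation rate multiplied by the fraction that close. An inhibitor that delays closure could explain her coverslip while adding no material. Three dishes would then supply about a quarter of what she needs.

Gadolinium illustrates the risk. At 50 µM it produces many more cups in intact Hydra, with no detectable gain in macropinosomes filled during a 20-minute dextran pulse. The data are sparse and the cause is unsettled, so her own cells need their own test.

She should give treated and untreated cultures the same dextran pulse, wash them, and count filled vesicles over equal areas. This needs at least three independent preparations, with dishes analyzed as nested within preparations. If uptake reliably rises, she can divide twelve by that measured gain and verify the yield in her first treated batch. Until then, the untreated yield sets the dish count.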